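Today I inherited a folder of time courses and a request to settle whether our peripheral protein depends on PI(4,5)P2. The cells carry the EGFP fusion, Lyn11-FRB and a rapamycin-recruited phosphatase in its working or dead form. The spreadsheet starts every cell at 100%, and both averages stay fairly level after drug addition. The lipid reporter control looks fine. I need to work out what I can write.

Curves like these come from dividing each cell's signal by its own starting value, recorded after hours of anchor expression. If Lyn11-FRB had displaced much of our protein by then, I would never see it. The dead-enzyme cells share the anchor, and the reporter only tells me the lipid fell. Such interference rests on thin evidence and hasn't been proved to cause false negatives, so I need my own measurements.

1. I'll image the fusion by itself, with anchor, and with everything, all before rapamycin, plus free EGFP separately. Expression, total DNA and time since transfection must match. Reporters get their own wells because they can displace protein too.

2. From mean membrane and cytosolic intensities, I'll compute L = 100 × M/(M + C) and compare conditions unnormalized. This is the comparison that matters most. I'll also look for changes in the protein's usual membrane structures.

3. I'll work out what total release would leave, which is 100 × L(EGFP)/L(baseline). Supposing EGFP gave 18, a baseline of 60 would fall to 30%, whereas a baseline of 24 could only fall to 75%.

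4. If the anchor depresses L, I'll try a smaller dose or another tether, trusting neither until the baseline recovers and rapamycin still releases the reporter. If L is unchanged and comfortably above EGFP, the existing curves stand as a test of retention over minutes.

5. Since the response is weak, I'll also omit the anchor and express constitutively active 5-phosphatase IV for some 14 hours, against inactive enzyme and fusion alone. A PI(4,5)P2 reporter should come off while a phosphatidylserine reporter holds.

If only the active enzyme lowers L, I can write that the data support lipid dependence, whether through recruitment, assembly or indirect effects of long depletion. To claim direct binding, I'd need PI(4,5)P2 vesicles, made with and without phosphatidylserine because it can strengthen binding.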